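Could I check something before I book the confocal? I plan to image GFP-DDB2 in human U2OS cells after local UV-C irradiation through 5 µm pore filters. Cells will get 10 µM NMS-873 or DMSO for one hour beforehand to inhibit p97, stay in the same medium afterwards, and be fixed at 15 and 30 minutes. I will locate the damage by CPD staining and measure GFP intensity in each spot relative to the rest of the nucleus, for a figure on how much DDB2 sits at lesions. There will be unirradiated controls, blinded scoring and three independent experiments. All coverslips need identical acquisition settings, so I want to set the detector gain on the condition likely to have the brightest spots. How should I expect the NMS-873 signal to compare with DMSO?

The brightness of each spot reflects how fast DDB2 arrives and how fast it leaves. It binds UV lesions directly, with DDB1, and does not need p97 to get there. Once bound, it is ubiquitylated by its associated CUL4 ligase, and p97 helps pull it off chromatin. Inhibiting p97 should therefore leave arrival largely intact while slowing removal.

We should consider whether your conditions could reverse that. An hour of NMS-873 may tie up some free ubiquitin. Results differ between labs on whether such pretreatment suppresses ubiquitylation, but less ubiquitylation of DDB2 would also tend to keep it on the damage. The drug stays in the medium, so recovery from inhibition is no concern. Retained DDB2 may hinder the handover to XPC and slow repair, but you are imaging DDB2 itself, so that gives us no reason to expect a dimmer spot. CPDs are removed slowly enough that they should mark the sites well at both times.

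The GFP fusion could affect the size of the difference. If it is strongly expressed, a large unbound pool will dilute the contrast, and protecting DDB2 from degradation could raise that background a little. Those effects might shrink the difference in your spot-to-nucleus ratio, but they are unlikely to make the treated spots dimmer in raw intensity, which is what matters for detector gain. Your unirradiated controls will show whether the drug changes the nuclear level on its own.

So I would expect brighter spots with NMS-873, probably with a clearer gap at 30 minutes, when more DDB2 will have left the DMSO spots. I am fairly confident of the direction and less sure of the size or timing. Book the confocal and set the gain on the irradiated NMS-873 coverslips, using whichever time point is brighter and leaving some room below saturation.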